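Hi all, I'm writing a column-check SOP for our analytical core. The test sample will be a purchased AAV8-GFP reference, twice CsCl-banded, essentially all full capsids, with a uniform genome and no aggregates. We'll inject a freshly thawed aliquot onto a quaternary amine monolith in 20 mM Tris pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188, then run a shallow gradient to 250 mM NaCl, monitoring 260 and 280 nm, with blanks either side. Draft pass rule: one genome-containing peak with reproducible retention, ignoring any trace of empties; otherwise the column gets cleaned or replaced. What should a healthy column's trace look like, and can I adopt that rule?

Your reference is uniform in density and genome content, but a quaternary amine column separates by surface charge, which CsCl banding does little to select for. Full AAV8 capsids can differ in deamidation, other modifications and VP1, VP2 and VP3 composition. A shallow gradient at pH 9 is designed to resolve small charge differences, so it may well separate full capsids from one another.

A healthy column could therefore give a main peak with shoulders, or two or more genome-containing peaks, each with a 260/280 ratio around 1.3 to 1.4. Any empties would usually run slightly earlier, with a ratio near 0.6 to 0.7. Your lot might give a single peak, but its specification doesn't guarantee that. You could have flat blanks and reproducible retention, yet keep cleaning or replacing good columns because they resolve real variants. A worn column that merged those variants might even pass.

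The other sample-related explanations for extra peaks are less persuasive. The stated quality argues against aggregates and partial genomes, fresh aliquots avoid repeated freeze-thaw damage, and poloxamer limits adsorption losses. Blanks will expose carryover. None of these removes charge differences already present in the vial, and the absorbance ratio alone cannot tell such variants from one population split by a damaged monolith, since both would look full.

I wouldn't adopt the one-peak rule. Before issuing the SOP, run this lot in triplicate on a new or independently qualified column under your exact conditions. If it reproducibly gives several peaks or shoulders with full-capsid ratios, make that pattern the expected trace, with tolerances for retention, relative areas, resolution and total area. If it gives one, specify that peak's retention, width and area for this lot only, as a replacement lot will need its own baseline. Then clean a column when it departs from the established trace, including when it loses a previously resolved feature, and replace it only if cleaning fails to restore the pattern.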